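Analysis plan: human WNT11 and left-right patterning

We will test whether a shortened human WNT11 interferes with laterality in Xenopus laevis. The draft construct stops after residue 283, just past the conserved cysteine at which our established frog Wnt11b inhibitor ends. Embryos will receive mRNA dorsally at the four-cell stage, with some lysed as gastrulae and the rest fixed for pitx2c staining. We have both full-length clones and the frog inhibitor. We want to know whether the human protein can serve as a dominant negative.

Constructs. We will build stops after residues 271, 277 and 283, without added terminal residues. Alignment alone cannot select among them, because ending 12 residues earlier strengthens human WNT11 but weakens frog Wnt11b. Siblings will receive equal mRNA doses, with full-length WNT11 and the frog inhibitor as references.

Abundance. Using a shared epitope, we will divide each western band by its loading control, then by the corresponding full-length ratio.

Primary outcome. We will report left, right, bilateral and absent pitx2c separately. Increased absence indicates inhibition, whereas mainly bilateral expression indicates excess activity. Gastrulation defects occur with both and will not guide selection.

Decision. We will advance the construct that accumulates well and most clearly increases absent expression. We expect this to be 271, although few endpoints have been tested. Confirmation will use plasmid injection to look for reduced nodal1 in the left-right organizer, followed by wild-type rescue.

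Numbers. Each construct's pilot rate will determine its sample size, with 283 probably needing more embryos than the frog reagent.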